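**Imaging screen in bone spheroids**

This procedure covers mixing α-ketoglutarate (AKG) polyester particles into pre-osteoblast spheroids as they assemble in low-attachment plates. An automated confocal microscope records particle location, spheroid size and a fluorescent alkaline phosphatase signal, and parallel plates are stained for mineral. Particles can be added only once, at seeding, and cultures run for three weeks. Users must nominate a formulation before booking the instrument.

1. Nominate a polymer whose diol the cells tolerate, beginning with 1,8-octanediol. Single dosing makes hydrophobic 1,10-decanediol attractive, but each AKG is released with one diol, and decanediol particles can inhibit the differentiation that octanediol particles stimulate.
2. React AKG with equimolar octanediol under vacuum for 36 hours at 120 °C, then precipitate from dichloromethane into methanol to remove leftover monomer.
3. Probe-sonicate the particle emulsion for two minutes, because smaller particles tend to give more activity from less material. Titrate afresh, since monolayer doses may not transfer.
4. Set the diol-only wells, in mM, to the octanediol particle dose in µg/mL divided by 256. This matches complete hydrolysis, although cells that engulf particles may experience more. Healthy diol-only spheroids therefore cannot vouch for the particles.
5. Call a hit only when enzyme signal and mineral exceed untreated, diol-only and size-matched PLGA spheroids. The evidence behind the diol ranking is thin, so it needs confirming in this format.
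6. Expose macrophages to each hit with and without lipopolysaccharide, because an unsuitable diol can amplify an existing inflammatory response.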